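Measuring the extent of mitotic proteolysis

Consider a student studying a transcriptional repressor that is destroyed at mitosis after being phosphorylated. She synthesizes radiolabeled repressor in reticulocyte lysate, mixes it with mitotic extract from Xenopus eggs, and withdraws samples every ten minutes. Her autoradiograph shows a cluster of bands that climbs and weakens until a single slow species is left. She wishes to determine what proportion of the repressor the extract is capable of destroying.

The plateau alone cannot answer her question, since it may reflect how the substrate was made. Reticulocyte lysate contains active kinases. For a protein that is unstable when partly phosphorylated but protected when fully phosphorylated, modification during synthesis shortens the vulnerable period, and more molecules survive.

She should therefore assay two preparations from one translation. One is left untreated. The other is incubated at 37°C for 30 minutes with sufficient bead-bound alkaline phosphatase to reduce the cluster to its fastest species. Each then passes through a desalting spin column, which holds back the beads and so keeps the phosphatase out of the extract. Equal volumes with similar radioactivity are diluted tenfold into the same extract at 25°C and followed for an hour.

The fraction remaining is the combined intensity of all forms divided by their initial combined intensity. Later arrival at the slow species, together with a lower plateau, shows that direct addition underestimated destruction. This behavior is documented for only one muscle transcription factor, and if her preparations agree, treatment is unnecessary.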